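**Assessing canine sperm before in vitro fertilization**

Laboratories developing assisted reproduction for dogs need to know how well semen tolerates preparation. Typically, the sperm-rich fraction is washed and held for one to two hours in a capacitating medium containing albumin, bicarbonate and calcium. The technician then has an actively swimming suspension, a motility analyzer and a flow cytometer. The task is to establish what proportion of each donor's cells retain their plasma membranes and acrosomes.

A cytometer describes a suspension faithfully only if its single cells are representative. Capacitating conditions undermine this, because motile sperm join head to head and are excluded, whereas dead sperm remain countable. Unfixed preparations can thus understate integrity by some 20–30 percentage points and exaggerate total acrosome reaction. The remedy is to preserve a record of viability and then dissociate the aggregates. Reversing that order would damage the membranes being assessed.

**Labeling and fixation.** Determine total motility separately. Dilute the sperm about twentyfold, to one million in 1 mL of Dulbecco's PBS with calcium and magnesium. Incubate with 1 µL of fixable red amine-reactive dye for 30 minutes. This and later incubations take place at room temperature, protected from light. Fix with 145 µL of 16% paraformaldehyde and refrigerate no longer than six hours.

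**Dissociation.** Pellet the cells, resuspend in 1 mL of wash buffer (2 mg/mL BSA in PBS lacking calcium and magnesium), and pellet again. Expose them to 200 µL of 1% Triton X-100 for 10 minutes. Dilute with 800 µL of wash buffer, centrifuge, and suspend in 133 µL of Accumax.

**Acrosome staining.** Introduce 10 µL of FITC-PSA, at about 37.5 µg/mL final as confirmed by titration. After 10 minutes, add 200 µL of Accumax and acquire.

**Interpretation.** Weak viability staining identifies originally intact membranes, and bright PSA identifies retained acrosomes. Tabulate motile, membrane-intact, total reacted and live reacted percentages together.

**Validation.** The principal control is percent intact minus percent motile, which should be close to zero or positive. Deficits well beyond four points call for a microscopic search for clumps. A gated fraction that climbs as motility declines also suggests bias. The procedure rests on limited equine evidence, so these controls are necessary when adopting it for dogs or for incubations beyond two hours.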